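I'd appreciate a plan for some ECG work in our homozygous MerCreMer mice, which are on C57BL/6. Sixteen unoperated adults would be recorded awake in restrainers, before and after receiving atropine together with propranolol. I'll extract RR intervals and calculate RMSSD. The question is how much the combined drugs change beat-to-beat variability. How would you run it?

Make each mouse its own control, with a drug session and a saline session in random order, several days apart. That separates blockade from the effects of injection and time in the restrainer.

Your strain would be a concern if you were seeking a fall after infarction. Restrained C57BL/6 MerCreMer mice show little of that, unlike their 129/Sv hybrids, although results vary among labs and call for a local check against shams. You are measuring combined autonomic blockade, and RMSSD in C57BL/6 does respond to it.

At each session, record a ten-minute baseline, inject your approved doses or an equal volume of saline, and record another ten minutes after a fixed delay for the drugs to act. Keep temperature and time of day constant.

Exclude artefacts and ectopic beats. Square the differences between adjacent normal intervals, average them, and take the square root. Subtract each animal's saline change from its drug change, then report the mean and confidence interval alongside heart rate. Use the sixteen mice you have.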